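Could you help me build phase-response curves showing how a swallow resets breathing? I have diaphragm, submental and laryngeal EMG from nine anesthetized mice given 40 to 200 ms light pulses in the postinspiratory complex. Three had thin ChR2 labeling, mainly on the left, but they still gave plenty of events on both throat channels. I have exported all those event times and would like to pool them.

Reclassify the events before fitting, or your curves may mix swallows with a lookalike. Thin, lopsided expression can activate both muscles in reversed order.

Subtract submental from laryngeal peak time, then regress burst duration on pulse length per mouse and pattern. Build the curves from events with positive lag, a nearly flat slope and activity outlasting short pulses. Report laryngeal-first events that stay within the light and lengthen with it separately, as atypical mixed responses.

The link to expression is provisional, so compare those three mice's traces with any water-evoked swallows you recorded.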